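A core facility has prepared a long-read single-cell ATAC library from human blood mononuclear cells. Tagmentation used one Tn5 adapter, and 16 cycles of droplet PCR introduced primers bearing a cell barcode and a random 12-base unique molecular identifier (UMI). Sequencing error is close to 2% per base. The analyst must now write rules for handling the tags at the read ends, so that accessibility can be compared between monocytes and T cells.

A conventional pipeline treats the two UMIs as independent draws and rejects identical pairs, since chance predicts only one in about 17 million. In this library the draws are not independent, and rejecting matches can remove around half of the usable reads.

Each strand ends in mutually complementary adapters. Read structure suggests that these close into a temporary hairpin, from which an untagged 3′ end copies the strand's own barcode and UMI. A second primer sometimes tags that end instead, giving different UMIs. Even after 16 cycles, expect roughly 80% of dual-barcode reads to match. This guide comes from a single platform and may move with primer concentration, fragment length and cycling, so determine the local value as follows.

First, extract the terminal tags and reverse-complement one. Use each cell barcode to correct its partner, and put conflicting pairs that cannot be resolved aside as possible chimeras.

Second, tabulate UMI edit distances within reads. Copies form a large peak at zero with a shoulder, while unrelated UMIs form a broad peak near 7–8.

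Third, set a tolerant threshold. Two true copies are read identically with probability about (1−0.02)^24, or 62%. Shuffle UMIs within cells and select a distance between the peaks that few shuffled pairs satisfy.

Fourth, keep all three classes: matched, unmatched and single-barcode. Only in the matched class should one UMI be used to repair the other.

Fifth, deduplicate on cell barcode and insertion coordinates. Check how many UMIs occur in each duplicate group before relying on them, because a fragment can be primed repeatedly.

Finally, verify that matches far outnumber shuffled matches and that the unmatched peak follows the shuffled curve. Matched reads should show diverse UMIs and a single alignment, whereas an insert joined to its own reverse complement is an artifact. A shortage of matches calls first for a check of extraction and orientation.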